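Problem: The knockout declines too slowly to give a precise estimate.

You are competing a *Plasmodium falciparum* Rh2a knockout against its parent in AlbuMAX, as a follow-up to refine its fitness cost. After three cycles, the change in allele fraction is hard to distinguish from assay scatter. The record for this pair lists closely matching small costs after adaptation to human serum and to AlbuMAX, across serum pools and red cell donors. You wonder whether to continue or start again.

**Likely cause:** A small cost takes time to show. For example, a selection coefficient of 0.03 per cycle would move a knockout from 50% to only about 48% in three cycles.

**What to rule out:** A nearly flat trajectory can mislead when an invasion mutant has only ever been assessed in AlbuMAX, since human serum may expose a much greater defect. That possibility has already been checked for your pair. The two supplements agree, so AlbuMAX is suitable for this follow-up and there is no reason to restart with serum.

**Action:** Continue the present cultures to seven or eight cycles, feeding daily and diluting regularly to 1% parasitemia. Collect DNA every cycle and run known mixtures alongside your samples. For each replicate well, convert the knockout fraction p to ln[p/(1−p)] and fit it against the number of 48-hour cycles. Reverse the sign of the slope to obtain the cost. Report the mean, its uncertainty and the medium used. If the interval remains too wide, add independent replicates under the same conditions.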